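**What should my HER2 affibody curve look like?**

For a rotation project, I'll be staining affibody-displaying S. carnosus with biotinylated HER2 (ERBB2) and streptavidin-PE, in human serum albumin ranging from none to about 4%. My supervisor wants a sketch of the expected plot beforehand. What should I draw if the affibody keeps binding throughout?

Most people would draw a horizontal line and trust a negative control to expose any drift, but that control misses changes that depend on target binding. In your system, high albumin can push binders' signals upward while non-binders remain at background. Sketch an upward slope above a flat negative.

To see the actual baseline, run an unrelated HER2 binder that doesn't bind albumin at every albumin concentration, with HER2 fixed. Climbing together wouldn't demonstrate tighter binding or exclude slight competition, so describe that outcome as "binding retained."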